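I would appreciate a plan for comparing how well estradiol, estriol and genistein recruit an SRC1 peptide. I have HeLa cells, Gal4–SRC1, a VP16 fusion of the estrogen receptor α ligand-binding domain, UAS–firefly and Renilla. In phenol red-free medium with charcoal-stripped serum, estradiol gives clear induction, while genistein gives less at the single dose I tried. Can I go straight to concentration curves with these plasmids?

Yes, you can. Assays like this can give false negatives with FXR, which partners with RXR and may need it cotransfected even though Gal4 binds the DNA. The same possibility is worth testing for other RXR partners. Your receptor is estrogen receptor α, which forms homodimers, so there is no separate partner to supply and your present plasmids are appropriate.

1. Keep the cells in your stripped, phenol red-free medium, which limits background estrogenic activity.
2. Use the transfection amounts that already work for you. A reasonable 96-well recipe is 50 ng UAS–firefly, 5 ng VP16–receptor and 5 ng Gal4–SRC1, plus 1 ng Renilla if it is not encoded on the Gal4 vector. Prepare one master mix for all three ligands.
3. Set up control wells with empty VP16 in place of the receptor, and others with Gal4 alone in place of the peptide fusion. These show whether induction needs both proteins.
4. Add serial dilutions a day after transfection, with the same solvent concentration in every well. Extend genistein to higher concentrations than estradiol, since it is much less potent. Put vehicle and an estradiol reference on each plate.
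5. Measure both luciferases a day later. Normalize firefly to Renilla in each well, then divide by the mean vehicle ratio. Look at the raw counts as well, because toxicity or direct effects on a reporter can distort the highest doses.
6. Repeat with independent transfections and fit each curve for its EC50 and plateau. If a curve does not level off, say so and avoid extrapolating a maximum.

Provided the controls behave, read the smaller genistein signal as less SRC1 recruitment at that concentration. The curves will tell you whether it reflects lower potency, a lower maximum or both. Your conclusion will apply to this peptide, so add another coactivator if you want to make a broader claim.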